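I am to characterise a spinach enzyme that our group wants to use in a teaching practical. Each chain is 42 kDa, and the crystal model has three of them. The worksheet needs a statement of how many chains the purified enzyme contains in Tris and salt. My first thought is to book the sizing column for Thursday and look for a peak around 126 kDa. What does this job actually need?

A peak there would give me only an apparent mass. FabG from E. coli DE3 is my warning: left unreduced, it runs as the crystal's tetramer while being mostly hexameric, through a disulfide dependent on its strain-specific Cys167. I can't assume that spinach does likewise, so I'll first read our construct for cysteines and run reducing and nonreducing SDS-PAGE. Above all, I need individual masses, from photometry at about 100 nM and native mass spectrometry at 0.15, 4 and 40 µM. A reduction-sensitive upper band means adding a DTT series. Those masses will go on the worksheet.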